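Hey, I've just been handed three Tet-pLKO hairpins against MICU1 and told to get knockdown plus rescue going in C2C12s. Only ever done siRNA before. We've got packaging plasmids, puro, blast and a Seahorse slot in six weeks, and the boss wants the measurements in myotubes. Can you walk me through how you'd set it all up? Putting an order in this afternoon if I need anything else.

Make stable myoblast pools, differentiate them, then induce, so knockdown doesn't disrupt fusion. Today, order mouse MICU1 cDNA in a blasticidin lentiviral vector with an EF1a promoter, plus empty vector. Include silent changes at every coding-region hairpin site, and keep any tag C-terminal. You'll also need 293Ts, transfection reagent, polybrene, doxycycline, tet-free FBS, horse serum, non-targeting Tet-pLKO, MICU1 antibody and Seahorse stress test supplies.

In weeks one and two, make virus, transduce with 8 µg/ml polybrene and select in about 2 µg/ml puro alongside untransduced cells. Keep myoblasts below 70% confluence. In week three, pick the best two hairpins by western after four days of 100 to 500 ng/ml dox. Use the lowest effective dose, since dox affects respiration. In week four, add rescue or empty virus and select in 5 to 10 µg/ml blast.

A week before your slot, seed about 10,000 cells per coated XF96 well. Switch to 2% horse serum at confluence and add dox from day two, refreshing daily until assay on day six. Compare control, knockdown and rescue, each with and without dox, normalised to protein.

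Practise differentiation and titrate FCCP on parental cells beforehand, as myotubes detach easily. If the rescue arrives late, run both hairpins without it.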